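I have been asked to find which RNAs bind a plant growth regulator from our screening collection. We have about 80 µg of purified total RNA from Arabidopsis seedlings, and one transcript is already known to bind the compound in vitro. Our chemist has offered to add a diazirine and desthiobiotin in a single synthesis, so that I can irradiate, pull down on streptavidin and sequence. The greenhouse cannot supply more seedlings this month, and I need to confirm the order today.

I want to save RNA, but I should change this order. Desthiobiotin or its linker appears to cling weakly to RNA, and irradiation would make those contacts permanent. That background could bury my target in the sequencing, even if free compound competes well.

I will request a diazirine probe with a small terminal alkyne, plus a matching probe without the ligand. Each gets 5 µg of refolded RNA for 30 minutes, then 15 minutes at 365 nm. Only after precipitating will I click on desthiobiotin azide, clean up and capture. I expect to lose about half the material, which I accept because detection depends on contrast with background.

Before making libraries, I will test 10–100 µM by RT-qPCR and pick the best ratio of known binder to two unrelated transcripts. The ligand-free probe should recover almost nothing. Then I will sequence triplicates against it and confirm hits by competition.

The evidence comes from one bacterial riboswitch and its ligand, so that pilot is also my check that this carries over to plants.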